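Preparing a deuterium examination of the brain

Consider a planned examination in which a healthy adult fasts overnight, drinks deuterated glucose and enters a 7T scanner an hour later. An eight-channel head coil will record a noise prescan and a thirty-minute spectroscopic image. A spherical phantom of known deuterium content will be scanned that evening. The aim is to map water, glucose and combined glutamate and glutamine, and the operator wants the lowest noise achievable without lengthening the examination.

The noise in 7T deuterium data can include a contribution from the magnet room lighting. Turning off the main lighting breaker reduces it. Darkness alone is an unreliable guide, since the normal switch probably leaves part of that contribution in place. This inference rests on one room and head coil, and the mechanism is unresolved.

The operator first obtains permission from facilities and establishes that the circuit can be isolated without losing ventilation, oxygen monitoring, the intercom or emergency lighting. With the participant forewarned and the RF door closed, the breaker is turned off and monitoring is confirmed. Both prescan and image are then acquired, and light is restored before the participant leaves. The evening phantom receives the same treatment as a safeguard, because quantification assumes similar noise covariance.

A site preferring the switch should record phantom noise without transmission, with the door shut, usual equipment running, and gain and bandwidth constant. Interleave lights on, lights off and breaker off three times, comparing standard deviations and spectra channel by channel. Interference in every state calls for inspecting other equipment and shielding. Accept the switch if both dark states match without interference, and otherwise use the breaker.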